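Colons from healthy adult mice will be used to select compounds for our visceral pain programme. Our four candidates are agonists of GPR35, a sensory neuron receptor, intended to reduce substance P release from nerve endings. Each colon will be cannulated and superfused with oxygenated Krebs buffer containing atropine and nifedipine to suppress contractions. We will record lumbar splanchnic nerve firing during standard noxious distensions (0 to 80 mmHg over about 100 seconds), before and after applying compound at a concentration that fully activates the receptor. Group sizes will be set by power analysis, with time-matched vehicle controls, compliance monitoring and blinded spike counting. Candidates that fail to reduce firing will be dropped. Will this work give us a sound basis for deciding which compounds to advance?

Your compounds can lower firing through their intended mechanism only to the extent that substance P is driving it, so the question is how much it contributes during distension of a healthy colon.

Stretch opens mechanosensitive channels in the nerve endings within milliseconds, and the resulting spikes need no peptide release. Substance P acts over seconds to minutes, increasing excitability and promoting contraction and inflammation. Your 100-second ramp allows time for some release, but healthy tissue has little ongoing sensitisation, and you have suppressed the contractile route. Suppose, for illustration, that substance P supplies 10% of the response and an agonist halves its release. Firing would fall by 5%. With 15% variation between preparations, detecting that at 80% power would take about 140 colons per group. A study powered for a 25% reduction would usually miss it, even with a perfectly effective compound.

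Access to the endings is less worrying. A small molecule diffuses through a few hundred micrometres of tissue in minutes, so ordinary preincubation at a fully activating concentration should suffice. Nifedipine blocks L-type calcium channels, but peptide release also uses N-type channels and calcium entry through TRP channels, so it should remain possible. Rundown and altered wall stiffness are covered by your vehicle controls and compliance monitoring. These safeguards would make a negative result precise, but it would still say little about pain in a sensitised bowel. Meanwhile, a compound that directly blocked nerve conduction could pass.

As designed, I do not think this is a sound basis for dropping candidates, and I am fairly confident that you risk discarding useful ones. Base the decision instead on whether they reduce the extra distension response after a stimulus that releases substance P, such as a TRPA1 agonist. First confirm that an NK1 receptor antagonist blunts that extra firing, which would show that your assay can detect the mechanism you are targeting. Unchanged baseline firing should not count against a compound.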